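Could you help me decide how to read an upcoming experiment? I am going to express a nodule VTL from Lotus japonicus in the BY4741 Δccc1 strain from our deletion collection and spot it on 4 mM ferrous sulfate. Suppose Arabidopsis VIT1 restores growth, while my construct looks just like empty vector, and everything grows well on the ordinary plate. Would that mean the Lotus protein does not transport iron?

Retest it in DY150 Δccc1 before drawing that conclusion. The result you describe would be inconclusive, because Medicago truncatula VTL4 and VTL8 also show no rescue in BY4741, yet both partially rescue the same deletion in DY150, a W303 derivative. Your protein may or may not share that behaviour. Good growth with VIT1 cannot settle the matter, since it does not guarantee that the assay detects VTLs.

If you have not yet transformed anything, simply begin in DY150. If you do end up holding a BY4741 negative, follow this plan.

1. Put your gene, VIT1 and, if available, VTL4 or VTL8 into both mutants, using pYES2. Include each mutant and its wild-type parent carrying empty vector.
2. Prepare synthetic galactose plates without uracil, with FeSO4 ranging from zero to above 5 mM. A series of 0, 2, 4, 5 and 7 mM would do. The range is worthwhile because a single dose might be too harsh or too mild to show a partial effect.
3. Spot fivefold dilutions from equal starting densities, running the two backgrounds side by side.
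4. Confirm growth without added iron, then compare each construct with the empty-vector mutant of its own background. Growth short of wild type still counts.

Rescue in DY150 alone would point to the background as the source of your negative. Reproducible rescue in BY4741, at a dose that inhibits the empty-vector mutant more than wild type, would mean you can keep using that strain. If a Medicago VTL rescues and the Lotus protein fails in the same strain, examine the Lotus protein's expression and localisation next.

Request DY150 Δccc1 and its parent now, and make your call from those plates.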